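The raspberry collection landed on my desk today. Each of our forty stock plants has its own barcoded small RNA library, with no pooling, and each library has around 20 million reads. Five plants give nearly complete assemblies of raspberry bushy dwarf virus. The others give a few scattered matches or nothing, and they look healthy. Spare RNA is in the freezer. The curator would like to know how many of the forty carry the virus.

The usual approach would be to report five of forty, since undiluted libraries this deep should reveal anything resembling those five. Its flaw is that other infected plants need not resemble them. Viral small RNA output reflects both virus level and silencing activity, so an infected plant can yield almost none. Skipping the pooling removed dilution but left that variation intact. Healthy leaves settle nothing either.

What I need is RT-PCR on all forty spare extracts, including the thirty-five that look empty. I'll compare the primers with our assemblies, run infected and virus-free controls alongside a water blank, and sequence the bands, since host products can be the right size. Unexpected positives get extracted again. My answer will be confirmed positives over plants tested.

Where the assays disagree, I'll look at read lengths, remembering that sparse reads of mixed sizes can accompany real infection. I have no dependable miss rate for raspberry, and these paired tests will show me ours. For now, the curator hears "at least five, with the rest undetermined."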